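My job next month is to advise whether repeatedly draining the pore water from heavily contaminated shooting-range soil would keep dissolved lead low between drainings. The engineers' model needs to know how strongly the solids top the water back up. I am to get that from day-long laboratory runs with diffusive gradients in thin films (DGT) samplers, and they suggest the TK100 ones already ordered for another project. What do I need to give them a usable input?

I should base the model input on Chelex samplers. In soil this contaminated, TK100 reads around three to ten times more Pb. The resupply ratio R might be 0.2 with Chelex and 0.7 or more with TK100, which could reverse my advice about draining. TK100 probably acidifies the soil it touches and releases extra lead, although method and run differences may add to the gap. Chelex isn't proven to be the truth, but it is my best starting point.

I'll run triplicates for 24 hours at 24 °C and calculate cDGT = mΔg/(DAt), from recovery-corrected mass, diffusion layer thickness, diffusion coefficient, window area and time. Dividing by pore water Pb gives R.

Before I either use or blame TK100, both types need a run in stirred, pH-buffered Pb standard, with any calibration error corrected. Then I can pair them in the soil and look for a pH drop at the TK100 face. An R below 1 wouldn't rule out mobilization.

I'll order Chelex today and give the engineers that R.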